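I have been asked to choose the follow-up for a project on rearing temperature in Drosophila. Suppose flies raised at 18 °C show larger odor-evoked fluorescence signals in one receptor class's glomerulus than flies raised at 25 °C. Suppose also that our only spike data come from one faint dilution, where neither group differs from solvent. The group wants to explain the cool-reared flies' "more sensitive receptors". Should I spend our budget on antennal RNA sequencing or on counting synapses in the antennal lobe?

I should hold the budget until I have spike dose-response curves to read alongside the imaging. Terminal calcium does not always follow firing. In these flies, cooler development can enlarge terminal responses without detectably changing firing, transduction or uniglomerular projection neuron responses. More and larger synapses are the probable explanation, though I cannot assume that.

Our electrode nulls cannot decide the matter either. Imaging dozens of converging axons can catch weak responses that averaged single-cell records miss, probably by pooling them. I will enter those nulls as "not detected", with confidence intervals, since they show neither silence nor equal sensitivity.

First, I will record spikes from both rearing groups, from solvent up through concentrations that drive firing well above baseline. I will keep genotype, test temperature and odor delivery the same, and set the counting window beforehand.

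Next, I will image that series with GCaMP6f under a specific driver. After opening the head, I will take a two-photon plane through the left and right glomeruli at 11 Hz, exciting at 925 nm. Concentrations will ascend, with solvent interleaved, and each stimulus will get three 500 ms pulses spaced by 45 s. I will outline both glomeruli and average ΔF/F over every pixel and all three presentations. A real signal should exceed solvent and climb with concentration. Where possible, I will add projection neuron recordings at the same dilutions.

Then I will compare the curves. If they disagree, I need to consider presynaptic inhibition, synapse number and terminal calcium regulation before proposing an antennal change that the electrode somehow missed.

If cool rearing shifts the spike curve toward lower concentrations, I will have grounds to order antennal sequencing. If the spike curves agree closely while the calcium difference persists, I will drop the phrase "more sensitive receptors" and fund the synapse counts as the first explanation to test.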